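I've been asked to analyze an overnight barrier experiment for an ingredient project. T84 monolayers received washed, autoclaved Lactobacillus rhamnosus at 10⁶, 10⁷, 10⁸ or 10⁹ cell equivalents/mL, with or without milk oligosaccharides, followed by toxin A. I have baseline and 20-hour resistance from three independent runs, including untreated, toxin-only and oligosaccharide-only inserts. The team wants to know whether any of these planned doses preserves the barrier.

Those doses make me pause for a moment. When live lactobacilli spend the night with oligosaccharides, a small inoculum can multiply enormously, and joint protection can peak around 10⁵ cfu/mL and disappear above 10⁷. With a live culture I would want lower doses tested under challenge before trusting a negative answer.

These bacteria were autoclaved, though. They cannot grow or ferment the sugars, so the amount added is the amount the monolayer sees all night. I have no reason to import a starting density meant for growing cultures, and this preparation already has its own dose series under challenge.

I'll do the usual analysis. For each insert I'll divide final resistance by baseline, then average technical replicates within each run. After checking that toxin lowered resistance relative to untreated inserts, I'll compare each dose with its matching control, either toxin alone or toxin with oligosaccharides. I'll treat run as a block, adjust for multiple comparisons and report differences with confidence intervals. Killed cells may well give no protection, and if so I'll report that for the range tested.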